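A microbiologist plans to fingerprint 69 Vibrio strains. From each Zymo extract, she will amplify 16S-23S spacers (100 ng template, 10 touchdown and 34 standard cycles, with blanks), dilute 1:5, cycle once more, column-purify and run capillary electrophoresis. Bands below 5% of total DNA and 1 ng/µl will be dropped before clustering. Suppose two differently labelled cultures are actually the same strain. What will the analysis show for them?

If two cultures of one strain came out looking different despite clean blanks, the cause would lie in something blanks cannot see, so I would look first at how the products reanneal. Vibrio carries many rRNA operons with different spacers, and after 44 cycles their shared ends can pair into heteroduplexes that migrate as extra bands. Your 1:5 dilution and additional cycle address this, provided the dilution is into fresh reaction mix: renewed primer and polymerase convert those strands into properly matched duplexes. Any remainder should be minor and similar in both samples.

The other candidate is variation between extractions or PCR runs. To separate the cultures, it would have to add or remove several substantial bands. That is unlikely with the same kit and 100 ng of template, which is roughly twenty million genome copies. Random sampling is negligible at that input, and the spacer proportions are set by the same genome and subject to the same amplification biases. A faint band near the 5% or 1 ng/µl cutoff could be kept in one sample and dropped in the other, but the major bands should persist.

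You should see identical or nearly identical fingerprints, with the two cultures clustering together at about the similarity of repeat preparations of one strain. Match bands within the instrument's sizing tolerance, and inspect the raw traces if a borderline band differs. A match will be consistent with their being one strain, though it cannot prove it, because close relatives can share a spacer pattern.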